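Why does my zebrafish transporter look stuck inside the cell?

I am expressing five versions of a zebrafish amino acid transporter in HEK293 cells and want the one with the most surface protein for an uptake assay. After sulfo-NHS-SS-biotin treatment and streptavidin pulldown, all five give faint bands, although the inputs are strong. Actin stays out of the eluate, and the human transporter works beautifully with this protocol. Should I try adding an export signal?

**Best answer:** First check that the fish protein can be labeled. Your band reflects surface abundance multiplied by labeling efficiency, and the reagent needs accessible extracellular amines, mostly lysines. Neither actin nor the human ortholog tests that.

On predicted structures of your exact constructs, discount lysines that are buried, near the membrane or salt-bridged. Keep biotinylation if exposed lysines remain, your changes leave them undisturbed, and a known surface-localized fish version labels well above an ER-retained one.

Otherwise, coexpress C-terminal mCherry fusions, including both controls, with the membrane marker EGFP-CAAX. Take confocal sections with clear edges, choosing cells blind and fixing acquisition and threshold rules. For each cell, divide marker intensity in pixels where both channels exceed threshold by all above-threshold marker intensity. Average this Manders coefficient across independent transfections.

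Overlap cannot prove insertion, and fine ranking is unvalidated. Confirm the leaders on blots of isolated plasma membrane, normalized to Na/K-ATPase, alongside the retained control and an ER marker. If imaging and fractionation agree, keep those constructs despite their faint pulldowns.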